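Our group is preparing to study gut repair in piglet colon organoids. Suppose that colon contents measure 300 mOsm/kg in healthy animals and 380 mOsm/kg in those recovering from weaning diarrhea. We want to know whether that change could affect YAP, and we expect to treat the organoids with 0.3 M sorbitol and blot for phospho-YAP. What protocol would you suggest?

Begin with 80 mM sorbitol. Each added mM contributes about 1 mOsm/kg, and your difference is 380 minus 300. The proposed 0.3 M is nearly four times that rise and may provoke another kind of response. HeLa cells given 0.1 M, about what the regenerating mouse colon experiences, lose YAP phosphorylation within 20 minutes by way of OXSR1. HEK293T cells given 0.4 M gain it.

Those effects come from cell lines, and laboratories don't all agree even there. Whether the mild response carries over to pig organoids is unsettled, so check it as follows.

1. Prepare organoids of similar size and density in one batch of medium.
2. Expose them for 20 minutes to 0, 0.08, 0.1, 0.2 or 0.4 M sorbitol.
3. Blot total YAP and the site corresponding to human phospho-S127, using antibodies that recognize the pig protein.
4. Assay CTGF and CYR61 transcripts in parallel wells to learn whether YAP's output changes.

Make 80 mM against untreated organoids your primary comparison.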